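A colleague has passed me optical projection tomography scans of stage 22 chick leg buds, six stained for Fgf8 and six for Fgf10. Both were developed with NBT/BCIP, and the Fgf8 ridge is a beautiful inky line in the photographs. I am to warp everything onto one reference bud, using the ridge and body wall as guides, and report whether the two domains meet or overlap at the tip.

The anatomy in these scans comes from autofluorescence, which dark NBT/BCIP blocks. That inky line therefore means I have probably lost the ridge just where I need landmarks. My instinct says that points placed under the missing ridge will lift Fgf8 away from Fgf10. The error actually runs inward, so I should expect Fgf8 to map into mesenchyme and falsely overlap Fgf10.

These scans will do for general extent. For the tip, I want new Fgf8 embryos, fixed without glutaraldehyde and developed with a peroxidase-linked antibody and fluorescent tyramide. With the ridge visible, I can fit the spline to the anatomy, verify it and carry the signal across.

The evidence for that improvement is only qualitative, and I expect some overlap to remain. To gauge my own error, I will map a pair of markers known to sit on opposite sides of the boundary. Overlap of similar depth goes into my report as unresolved. The answer about which layer expresses each gene will have to come from sections or a double-labelled bud.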